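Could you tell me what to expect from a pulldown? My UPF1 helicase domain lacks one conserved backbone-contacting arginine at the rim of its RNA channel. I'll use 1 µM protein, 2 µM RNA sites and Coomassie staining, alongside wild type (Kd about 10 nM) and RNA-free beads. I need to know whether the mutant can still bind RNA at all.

Reply: You're working far above the concentration needed for a half-maximal signal, where partial defects tend to vanish. Here, a tenfold loss of affinity would still leave about 92% of the protein bound before washing. Such a mutant can look nearly normal even when it works badly in cells, probably because of this saturation and its many remaining contacts. Reports are mixed, and anyone claiming equal affinity would have to check by titration.

Your question, though, is whether any binding survives, and a weakened binder is still a binder. Expect a band near wild type or somewhat fainter. Run the pulldown as planned, and take clear recovery above the RNA-free beads as a yes.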